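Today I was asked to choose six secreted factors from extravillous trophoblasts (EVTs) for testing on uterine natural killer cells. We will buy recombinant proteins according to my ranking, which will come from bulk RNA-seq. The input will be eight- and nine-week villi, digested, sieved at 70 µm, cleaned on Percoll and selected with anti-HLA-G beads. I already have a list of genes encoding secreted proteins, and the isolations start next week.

My ranking is only useful if the RNA belongs to EVTs. Syncytiotrophoblast fragments carry weak HLA-G staining and can travel through this whole isolation, so I could end up buying syncytial hormones.

Their share of RNA is pr/(pr + 1 − p), where p is their fraction of objects and r is their RNA content relative to an EVT. If I assume r = 10, then 3% fragments would contribute about a quarter. They have to come out before lysis, so this is my plan.

1. I will elute into about 1 mL of cold buffer and hold it on ice.
2. I will count and measure several hundred objects by bright field and Hoechst, distinguishing small mononucleated cells from fragments of about 25–80 µm with 5–15 nuclei.
3. The crucial job is to spread the suspension thinly and lift out the fragments with a micropipette under the microscope. I will keep some to sequence separately.
4. If they are too numerous, I will try a mesh near 20 µm, guided by my measurements, and watch for loss of large EVTs. A 40 µm mesh would let smaller fragments through.
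5. I will recount, aiming for zero in 600 objects, which means under about 0.5% at 95% confidence. An aliquot goes for HLA-G and hCGβ staining.
6. I will spin at 300 × g for 5 minutes at 4°C, wash with 1 mL cold PBS, spin again, aspirate and lyse immediately.

Before ranking, I want strong HLA-G and MMP2, with CGB genes far below my fragment sample. VIM, CD68 and HBB will flag stromal, macrophage and erythroid carryover. CSH1 and PSG genes remain eligible because EVTs express them too.

Support for hand separation is slim, and the mesh and volumes need validating, so I will compare counts before and after each cleanup. Then I can choose the six.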